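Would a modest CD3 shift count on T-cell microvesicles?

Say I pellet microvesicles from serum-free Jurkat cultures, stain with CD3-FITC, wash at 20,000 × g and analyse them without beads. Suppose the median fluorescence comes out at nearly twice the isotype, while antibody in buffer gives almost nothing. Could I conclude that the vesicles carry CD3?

Not from those tubes. Expected markers on pelleted human leukocyte particles top out at around twice isotype, but antibodies to unrelated lineages often rise above isotype too. A quiet buffer tube does not separate the two.

Is the antibody simply clinging to vesicles without engaging CD3? My best guess for such false signals is yes, ahead of debris or aggregated antibody.

To judge your own signal, harvest vesicles from at least two CD3-negative cell types, for instance a B-cell line and a monocytic line. You need both because one might happen to escape the false staining. Copy the Jurkat medium, spins and wash, load equal amounts, and use the same CD3-FITC concentration throughout. Retain the isotype and buffer tubes, and add platelet particles stained for CD41 to show that the assay works.

Your 20,000 × g wash might retain aggregates, but look at the antibody-only and negative vesicle tubes before replacing it. If Jurkat vesicles are brighter than every negative run after run, accept CD3 staining as specific. If either negative matches them, report that none was detected.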